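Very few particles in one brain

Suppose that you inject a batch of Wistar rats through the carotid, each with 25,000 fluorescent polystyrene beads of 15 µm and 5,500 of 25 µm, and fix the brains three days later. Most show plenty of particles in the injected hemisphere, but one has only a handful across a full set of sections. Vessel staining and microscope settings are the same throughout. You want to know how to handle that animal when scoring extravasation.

Treat this as a failed injection and exclude the animal. An almost empty brain is harder to interpret when the particles are fluorescent fibrin clots, which can be undetectable in rats a day after successful delivery. These particles are polystyrene, and they remain visible for at least a week. Beads that have crossed the vessel wall can still be counted in the tissue, so a very low total on day three points to poor delivery.

Record the count and the reason for exclusion, and apply the same rule to every group. Expect roughly one injection in five to fail, and allow for that when ordering animals. An isolated failure is no reason to change the collection day or add a timing experiment.

In the remaining brains, use the vessel staining to classify each bead as inside, leaving or outside. Calculate the proportion in each class for each rat, replace the excluded animal if the group size requires it, and continue with the day-three analysis.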